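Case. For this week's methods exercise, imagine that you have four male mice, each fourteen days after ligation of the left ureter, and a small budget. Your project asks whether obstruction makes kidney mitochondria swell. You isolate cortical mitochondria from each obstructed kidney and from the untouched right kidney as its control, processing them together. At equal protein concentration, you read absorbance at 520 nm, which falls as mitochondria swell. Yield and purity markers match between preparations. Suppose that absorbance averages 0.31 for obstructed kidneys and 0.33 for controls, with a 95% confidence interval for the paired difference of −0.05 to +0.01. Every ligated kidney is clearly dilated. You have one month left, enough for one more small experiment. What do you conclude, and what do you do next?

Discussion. The difference points towards swelling, but the interval runs from about 15% lower absorbance to 3% higher, so a sizeable effect remains possible. Before spending the month on more mice, it is worth asking whether this comparison would reveal swelling if it were there.

Failed surgery is not a credible explanation, since every ligated kidney is dilated. Unequal contamination could distort absorbance per milligram of protein, but the purity markers match. Matching yields also argue against wholesale loss of fragile, swollen mitochondria, although a minority could disappear unnoticed.

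The assay is harder to defend. Light scattering works best for following one suspension as it swells. Here you need a difference that arose in the animal to survive homogenisation and washing in a common buffer, where mitochondria can readjust their volume. Processing the samples together does not ensure that.

Then there is the right kidney. Using the opposite organ as a control assumes that the treatment stays on one side, but kidneys share a workload and a circulation. For fourteen days this one has done nearly all the filtering, and it is established physiology that such a kidney enlarges and increases its tubular transport. Its mitochondria might have enlarged too. That is only a risk, but similar changes on both sides would give just your result, and more paired mice would merely measure the misleading difference more precisely.

I am therefore confident only that you detected no difference between mitochondria isolated from obstructed and compensating kidneys. Whether obstruction causes swelling is still open.

Use the month for four ligated and four sham-operated males, operating now and collecting both kidneys on day fourteen. Replace the isolation with electron microscopy of promptly fixed cortex, keeping costs down with a modest set of coded proximal tubule images scored for mitochondrial width and matrix pallor, averaged per mouse. Make obstructed versus sham your main comparison. Wider, paler mitochondria would support swelling, and the right kidneys will show whether your original control had shifted as well.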